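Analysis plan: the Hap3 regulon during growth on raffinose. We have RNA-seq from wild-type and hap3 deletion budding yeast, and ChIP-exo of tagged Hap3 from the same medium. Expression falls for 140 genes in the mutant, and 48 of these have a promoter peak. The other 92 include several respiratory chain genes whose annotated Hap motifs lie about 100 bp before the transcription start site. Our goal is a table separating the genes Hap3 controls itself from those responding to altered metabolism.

The respiratory genes have motifs just where ChIP tends to overlook this complex. Expect it to miss about a third of occupied Hap2/3/5 sites, especially from 200 bp upstream to 100 bp downstream of the start site, possibly because initiation machinery obstructs crosslinking or antibodies. We therefore cannot label all 92 genes indirect.

We will first consult other high-quality ChIP datasets. These may recover many sites, although a second negative will not exclude binding. We will then scan all 140 promoters, continuing past the start site, and assign labels:

- A promoter peak over a motif means likely direct. Diffuse gene-body peaks will be discounted.
- A motif without a peak means possibly direct, binding unconfirmed, since short motifs also arise by chance.
- Having neither means likely indirect.

Candidates will keep their label until tested, with proximal motifs at respiratory genes taking priority. The Hap motif contains adjacent pyrimidines, so we can use UV footprinting, which needs no crosslinking or antibody.

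1. Generate deep, replicated pyrimidine dimer maps (CPD-seq) from irradiated cells and irradiated naked DNA.
2. Normalize by total dipyrimidine reads. At each position around each motif, on both strands, calculate cell − naked and log2[max(cell, 10)/max(naked, 10)].
3. Use known sites as positives and several thousand motifs at least 100 bp inside coding regions as negatives. Select positions by information gain, including enhanced and suppressed damage.
4. Train a random forest and score every motif. Count missed sites and false positives in cross-validation, because ROC area can conceal both.
5. Confirm that footprints disappear in hap3 deletion cells withheld from training.
6. Compare Hap3 dependence among footprint-only, ChIP-only and shared targets.

A footprint will establish occupancy, while motif mutation will test regulation at key genes. Weak footprints can escape detection, so negative calls will carry that qualification.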